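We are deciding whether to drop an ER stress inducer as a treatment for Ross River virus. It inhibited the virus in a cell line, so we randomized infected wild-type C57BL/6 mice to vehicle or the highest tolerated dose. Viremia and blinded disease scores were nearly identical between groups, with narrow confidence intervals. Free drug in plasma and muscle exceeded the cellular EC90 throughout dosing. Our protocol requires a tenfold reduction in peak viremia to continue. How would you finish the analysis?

Compare the confidence interval for the treatment effect with your continuation threshold. Subtract the treated group's mean log10 peak titer from the vehicle group's mean, and calculate a 95% interval for that difference. A tenfold reduction equals 1 on this scale, so an upper limit below 1 excludes the benefit you required. A nonsignificant p-value alone would not establish that.

A host-directed drug can fail misleadingly when the animals lack a pathway it needs, as can happen in interferon receptor knockouts. That situation calls for comparing primary cells from deficient and normal mice before deciding. Your animals were wild-type C57BL/6, with those receptors intact, so the concern does not apply and you can read the result as usual.

Analyze disease scores as supporting evidence, allowing for repeated observations of each mouse. Present the plasma and muscle concentrations alongside them to document exposure, and note that tolerability leaves no room to raise the dose. If the interval falls below your threshold, as your description suggests, record a no-go for this indication.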